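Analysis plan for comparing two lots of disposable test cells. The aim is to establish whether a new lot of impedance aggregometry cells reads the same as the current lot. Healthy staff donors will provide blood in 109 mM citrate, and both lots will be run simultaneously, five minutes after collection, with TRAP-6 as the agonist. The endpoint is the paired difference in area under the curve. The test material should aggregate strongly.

Both lots will be tested with blood diluted 1:1 in plain 154 mM NaCl. Although 3 mM CaCl₂ enhances aggregation in rested citrated blood, at five minutes the response with calcium is depressed by roughly 30%. The saline response is already complete and appears higher. Each delay will be logged, and later runs will not be pooled with five-minute runs. As this ranking is not firmly established, several donors will first be tested with both diluents at five and 30 minutes, and we will report mean paired differences with confidence intervals.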